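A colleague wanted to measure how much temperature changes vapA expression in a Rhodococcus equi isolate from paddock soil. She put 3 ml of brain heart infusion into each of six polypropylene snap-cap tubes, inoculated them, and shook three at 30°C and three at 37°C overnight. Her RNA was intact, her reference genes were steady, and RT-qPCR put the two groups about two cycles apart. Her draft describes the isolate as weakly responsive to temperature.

Regrow both groups in glass, from the starters onward, before describing this isolate. Polypropylene can induce vapA at 30°C, lifting the baseline enough to squeeze a gap of about eight cycles down to two. Steady reference genes would not reveal this, since the extra transcript is real. Ordering different tubes is no guarantee, because other polymers can do the same and lots of one product vary. To keep using disposables, she should run several from each lot beside glass at 30°C, equally filled and shaken, and retain only lots that match within replicate scatter.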